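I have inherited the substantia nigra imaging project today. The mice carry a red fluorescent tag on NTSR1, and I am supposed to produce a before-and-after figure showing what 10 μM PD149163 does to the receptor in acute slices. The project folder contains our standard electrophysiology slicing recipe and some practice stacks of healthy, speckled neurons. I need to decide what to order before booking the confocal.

Those speckles could include receptors already pulled inside by peptide released during slicing. If I follow our standard recipe, I may lose part of my response before the "before" picture.

I therefore need SR48692. At 1 μM in the recovery and holding baths, it will block NTSR1 reversibly. Each slice stays there until imaging, then gets a baseline in antagonist-free ACSF, followed by agonist. Some blocker may linger, but 10 μM PD149163 works despite that.

Since peptide release is only inferred and the gain is unmeasured, I'll also try unprotected slices.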